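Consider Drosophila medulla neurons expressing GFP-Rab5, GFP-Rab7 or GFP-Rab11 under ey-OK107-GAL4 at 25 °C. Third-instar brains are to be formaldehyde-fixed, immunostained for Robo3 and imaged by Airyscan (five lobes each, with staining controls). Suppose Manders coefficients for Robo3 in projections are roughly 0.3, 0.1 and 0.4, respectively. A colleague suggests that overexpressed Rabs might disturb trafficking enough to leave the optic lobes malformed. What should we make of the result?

Rab5, Rab7 and Rab11 mark early, late and recycling endosomes, respectively, and each Manders coefficient gives the fraction of Robo3 signal overlapping that marker. Could the markers deform the lobes? That would take a substantial trafficking block, as dominant-negative or constitutively active Rabs can cause. Tagged wild-type Rabs still cycle normally and are routine, generally well-tolerated markers in fly neurons. Gross malformation is therefore unlikely, and it would be obvious during imaging.

The ordinary reading stands. Roughly 30% of Robo3 signal in projections overlaps early endosomes, 40% recycling endosomes and 10% late endosomes. This suggests that endosomal Robo3 there lies mainly in the early and recycling route, with comparatively little in degradative compartments.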